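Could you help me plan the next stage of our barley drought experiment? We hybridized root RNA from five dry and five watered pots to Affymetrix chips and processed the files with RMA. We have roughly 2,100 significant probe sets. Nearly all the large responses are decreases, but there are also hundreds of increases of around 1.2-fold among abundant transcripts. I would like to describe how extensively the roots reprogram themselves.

Your strong responses run mostly one way, which can leave RMA values skewed by intensity. Those small increases, perhaps most of your list, could be artifacts.

Plot the log2 group difference against average log2 intensity. If the cloud curves, select 5,000 noncontrol probe sets by dropping those with the greatest across-chip rank variance in four equal rounds, re-ranking each time. Using only these, fit each chip's deviation from the trimmed-mean chip against intensity by lowess (span 0.25). Subtract that curve from all the chip's values, confirm flatness, and retest before describing any reprogramming.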